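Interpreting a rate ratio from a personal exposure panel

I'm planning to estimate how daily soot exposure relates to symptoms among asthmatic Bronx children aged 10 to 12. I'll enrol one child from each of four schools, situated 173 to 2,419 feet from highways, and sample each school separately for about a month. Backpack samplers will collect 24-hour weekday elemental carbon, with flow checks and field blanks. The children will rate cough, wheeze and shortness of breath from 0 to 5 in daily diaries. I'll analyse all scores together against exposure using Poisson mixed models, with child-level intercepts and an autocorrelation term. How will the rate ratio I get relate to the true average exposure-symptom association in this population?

I start from what mixed models were built for: panels with enough people for individual differences to average out. Here I count roughly 80 to 90 weekday measurements, but only four children. Asthmatic children differ substantially in triggers, medication and symptom reporting, so one sensitive child could drive the slope, while one with no symptoms would contribute almost nothing.

Do the intercepts rescue that? They allow different baselines but still impose one shared slope, and autocorrelation only handles dependence between days. The interval therefore omits variation in children's responses. That would be harmless if their slopes were nearly identical, which I doubt, and four children cannot reliably estimate that variation.

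I also notice that child, school, highway distance and sampling month coincide. Centring carbon on each child's mean keeps those baseline differences out of the daily slope, but no highway effect can be isolated.

I would read your ratio as a weighted association for these four children. It could fall well above or below the population average, even on the opposite side of one, probably with a misleadingly narrow interval. Report four individual slopes as a pilot, or enrol roughly ten children per school and fit random slopes.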